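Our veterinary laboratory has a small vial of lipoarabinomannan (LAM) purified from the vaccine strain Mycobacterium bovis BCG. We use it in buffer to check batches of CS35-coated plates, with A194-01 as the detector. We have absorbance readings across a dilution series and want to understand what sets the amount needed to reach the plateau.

Attributing that amount solely to antibody affinity overlooks epitope access.

Capture and detection both require exposed arabinan ends. Native ends often bear succinate esters, which probably obstruct binding. Mild base cleaves esters while sparing glycosidic bonds. It also strips the lipids that help LAM stick to plastic, but antibody capture makes those dispensable.

Therefore, incubate LAM in 0.25 N NaOH, trying two hours at 37 °C, then neutralize and desalt. The plateau should arrive at roughly one-eighth to one-tenth the concentration. Preparations differ, so verify yours at equal carbohydrate: gain = mock-treated EC50 ÷ treated EC50.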